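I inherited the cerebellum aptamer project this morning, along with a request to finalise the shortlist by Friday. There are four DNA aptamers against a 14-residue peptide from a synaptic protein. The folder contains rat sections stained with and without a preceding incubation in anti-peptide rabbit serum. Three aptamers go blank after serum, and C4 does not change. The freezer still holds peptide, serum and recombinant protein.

Can I drop C4 on these slides? I could only if I knew the serum covered its site. Epitopes can be seven residues long, and the rabbit might have ignored half the peptide. More serum would not fix that.

So I chiefly need to know whether C4 binds peptide held by these antibodies. I'll load protein A beads with serum, wash, and give half of them 3 µM peptide for an hour. After three washes, both halves get 1 µM C4 for an hour, with a blocked aptamer run alongside. I'll wash three times, elute with 0.15 M NaOH, neutralise with equimolar HCl and run replicate qPCR with standards. If only C4 has a high plus-peptide to minus-peptide ratio, a second epitope is plausible.

That won't identify the tissue signal. I also need 50-fold excess recombinant protein to suppress staining by 250 nM C4 while sparing an unrelated aptamer, and a C4 pull-down that blots positive. Knockout tissue would be stronger still. For now, I'm marking C4 unresolved.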